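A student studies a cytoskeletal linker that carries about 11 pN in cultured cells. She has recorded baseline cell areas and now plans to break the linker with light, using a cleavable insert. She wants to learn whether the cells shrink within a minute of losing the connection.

The one-minute window demands rapid physical separation under load.

Will tension ensure that her insert releases in time? No, PhoCl and PhoCl2c can fail even under intense illumination.

What should she build instead? She should join two linker fragments with noncovalent AsLOV2-Zdk2, which lasts about three minutes on average at her load in darkness.

How does she disconnect it reliably? She should choose V416L, which rebinds slowly, and repeat 458 nm pulses near 3 mW/cm². Evidence is limited to two proteins, so she should label both fragments and confirm that they part.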